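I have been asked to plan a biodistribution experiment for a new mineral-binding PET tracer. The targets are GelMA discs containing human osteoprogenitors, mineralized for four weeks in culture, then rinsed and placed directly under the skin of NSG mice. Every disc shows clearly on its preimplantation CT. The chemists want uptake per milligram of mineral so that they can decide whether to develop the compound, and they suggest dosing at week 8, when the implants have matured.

Their decision depends on there being mineral to bind on dosing day. These discs get no BMP-2 or other osteoinductive factor, so I cannot assume they will mature. Such mineral can be visible during weeks 1 to 3 and then resorb after about week 5. At week 8, a good tracer could look useless, and I would be dividing uptake by nearly zero.

I will book dosing for week 2 and finish all tissue collection by week 3. Each mouse needs a CT on dosing day, with a fixed threshold and a hydroxyapatite phantom. Mineralized volume times mean mineral density gives me the denominator, and histology will confirm mineral in the explants.

The evidence for this timing is thin, so I will first scan a few mice weekly through week 5. Dividing each disc's mineral content by its baseline will show whether dosing needs to move earlier.

If the tracer cannot be ready before week 8, I will add BMP-2 at implantation and tell the chemists that host cells may supply some of the mineral.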